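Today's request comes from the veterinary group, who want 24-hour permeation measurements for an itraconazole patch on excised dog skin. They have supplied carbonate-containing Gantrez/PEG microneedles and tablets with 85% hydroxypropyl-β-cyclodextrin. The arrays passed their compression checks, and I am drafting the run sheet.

I must first establish that these needles come back out. So much cyclodextrin can make this gel shed tips, and dry compression cannot reveal that. Evidence is sparse and comes from pig skin, so I will check in dog skin for the full 24 hours, using the real tablets and glucose-substituted controls. I will also include citric-acid-crosslinked PVA/PVP, which should hold up better. Before wiping, I will look under magnification for truncated needles and matching fragments. If Gantrez breaks only with cyclodextrin, we change hydrogels, whatever its permeation.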